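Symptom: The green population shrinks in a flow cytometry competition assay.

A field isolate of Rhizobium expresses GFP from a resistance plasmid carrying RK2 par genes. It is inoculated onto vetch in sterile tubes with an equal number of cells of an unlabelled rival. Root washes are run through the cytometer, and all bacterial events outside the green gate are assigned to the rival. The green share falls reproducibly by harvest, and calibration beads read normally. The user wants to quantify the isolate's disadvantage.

Possible causes: The isolate may be outcompeted, or it may be shedding its plasmid. Some wild rhizobia readily do so despite par genes, even when the vector is stable in a laboratory strain. Their descendants go dark and enter the rival's gate. With a retained fraction r, evenly matched strains give an index of r/(2−r), which is one third when half the cells keep the plasmid. Collecting more events will not remove this bias.

Remedy: Establish what the dark cells are before reporting a disadvantage.

1. Passage the labelled isolate by itself for about 20 generations in antibiotic-free medium. Spread it on plain agar, then transfer at least 100 colonies to antibiotic agar and record the proportion that grows.
2. Make the same measurement from vetch inoculated with that isolate only, harvested on the assay's schedule. This is the essential control, because retention on roots may differ from that in culture. Use this proportion as r. If it is near 100%, no correction for loss is needed.
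3. Otherwise, plate the mixed wash nonselectively and type sensitive colonies by genomic fingerprinting or strain-specific PCR. Neither darkness nor sensitivity identifies a strain. Competing the isolate against its parent will not help, as loss and fitness cost both reduce the green share.
4. Without typing, estimate the isolate's count as green events divided by r, after checking that plasmid carriers fall inside the gate. Only then subtract from the total. With corrected starting share p₀ and final share p, the index is [p/(1−p)]/[p₀/(1−p₀)]. If loss is heavy, repeat with a chromosomal label validated against the parent.
5. Inspect the nodules. Dark or patchy ones on singly inoculated plants warn of loss. In mixtures, dark nodules need typing because the rival is unlabelled. High occupancy alongside few green events suggests loss, although nodulation need not track colonisation.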